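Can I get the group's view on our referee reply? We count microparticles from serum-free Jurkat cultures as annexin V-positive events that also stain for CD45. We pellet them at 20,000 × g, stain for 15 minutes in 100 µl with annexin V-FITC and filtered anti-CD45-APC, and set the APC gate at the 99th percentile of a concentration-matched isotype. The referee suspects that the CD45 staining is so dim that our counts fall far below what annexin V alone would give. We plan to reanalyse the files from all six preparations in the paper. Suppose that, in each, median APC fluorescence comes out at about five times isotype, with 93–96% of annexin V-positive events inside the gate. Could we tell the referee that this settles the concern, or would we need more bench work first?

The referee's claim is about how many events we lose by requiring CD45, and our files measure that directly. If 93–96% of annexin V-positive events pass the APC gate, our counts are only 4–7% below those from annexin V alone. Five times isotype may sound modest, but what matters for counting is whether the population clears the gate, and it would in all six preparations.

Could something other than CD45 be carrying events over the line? It could, because two antibodies at the same concentration can differ in how much they stick to membranes. Testing that would take identically prepared particles from cells lacking CD45, so we should consider what either outcome would do to our reply. If those particles stayed dark, our counts would be 4–7% below the annexin V counts. If they stained brightly, we would interpret the stain differently, but our counts would still be 4–7% below the annexin V counts. The referee has asked about that shortfall, and the experiment could not alter it.

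A fresh tube stained with annexin V alone would add little, since the FITC channel already records that population. Using the same events for both counts also avoids differences in pipetting and pellet recovery, and particles below the detection limit are absent from both.

So if the reanalysis comes out that way, we can confidently tell the referee that it settles this concern without more bench work. We should give the counts with and without the APC gate for each of the six preparations, state that the gate lowers them by only 4–7%, and word this as a result about counting rather than proof of specific binding.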